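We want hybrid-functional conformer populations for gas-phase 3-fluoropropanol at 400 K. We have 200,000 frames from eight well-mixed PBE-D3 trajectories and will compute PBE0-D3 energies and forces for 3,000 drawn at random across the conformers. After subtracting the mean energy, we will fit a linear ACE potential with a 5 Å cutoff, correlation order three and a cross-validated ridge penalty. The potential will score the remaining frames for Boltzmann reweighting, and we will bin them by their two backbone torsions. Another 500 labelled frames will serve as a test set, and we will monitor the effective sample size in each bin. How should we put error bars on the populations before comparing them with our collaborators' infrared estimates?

Our uncertainty comes from finite sampling and from errors in the fitted energies. At 400 K, kT is about 3.3 kJ/mol, so a bias of 0.1 kJ/mol between conformers shifts their ratio by roughly 3%. Subtracting the mean energy is harmless, since a constant cancels from normalised weights.

The 5 Å cutoff can exclude direct pairs between the ends of an extended conformer, but the central carbon sees the whole molecule, and close OH–F contacts lie well inside it. The ridge penalty stabilises the fit but can also shrink real energy differences, while the numerous force labels can favour local shape over offsets between wells. With 3,000 labelled frames for twelve atoms, we expect these effects to be small. They would also appear as conformer-dependent residuals in our 500 test frames, so we need no further calculations to find them.

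Reweighting could concentrate the weight on a few frames, particularly because the two functionals prefer slightly different bond lengths. The overlap is probably adequate for so small a molecule, and we are already watching the effective sample size in each bin. That number ignores time correlation, however, so using it directly would risk error bars that are too narrow. Eight well-mixed trajectories give us natural independent units, although an error estimated from eight is itself rough. None of this covers the error of PBE0-D3, classical nuclei or the infrared band strengths, so a disagreement with our collaborators need not mean a faulty fit.

We will run the calculation as planned and jackknife over whole trajectories, renormalising the weights each time and quoting 95% intervals with seven degrees of freedom. Alongside these, we will report the fitting uncertainty, obtained by bootstrapping the weighted test residuals within each bin and propagating the resulting energy offsets into the populations.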